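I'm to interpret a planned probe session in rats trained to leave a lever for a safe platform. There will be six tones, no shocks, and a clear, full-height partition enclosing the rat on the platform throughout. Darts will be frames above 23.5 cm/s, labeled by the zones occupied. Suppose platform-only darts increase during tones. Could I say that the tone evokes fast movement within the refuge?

I'd be inferring that an animal stayed in one place from a brief, fast sample of its path. Such samples can leave out the slower travel before and after. In an open chamber, a platform-only dart might belong to a run from the lever, and I'd have to relabel it with roughly a second on either side before calling it local.

That mistake requires a journey for the sample to be cut from. With the partition in place all session, the rat can neither arrive from the lever nor leave for it, and additional frames could only show more platform. I'll use the ordinary bout labels. If those darts increase, I can say that the tone evokes fast movement within the refuge in confined rats.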